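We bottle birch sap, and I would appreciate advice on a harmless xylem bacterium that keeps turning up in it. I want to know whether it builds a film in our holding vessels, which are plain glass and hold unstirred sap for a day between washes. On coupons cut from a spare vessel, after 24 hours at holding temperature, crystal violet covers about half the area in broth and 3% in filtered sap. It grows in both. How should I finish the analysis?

Take the low coverage in sap at face value. Bare glass can mislead when it stands in for the inside of a plant, because it lacks the cellulose-rich wall that xylem bacteria normally attach to. That is when a cellulose-based coating is worth testing. Your question concerns glass containers, and your coupons are cut from one, so you already have the right surface.

Repeat the assay with at least three independent cultures, preferably using different sap collections. Keep the temperature and holding time as they are, and wash the coupons beforehand as you wash the vessels. Include cell-free sap blanks, and retain broth as a positive control for staining.

Photograph at least ten fields per coupon at positions chosen in advance. Divide stained area by total area, average the fields within each coupon, and report the mean and spread across cultures beside the blanks and growth readings.

If the pattern holds, conclude that this isolate grows in sap but forms little film on your glass within one holding period.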